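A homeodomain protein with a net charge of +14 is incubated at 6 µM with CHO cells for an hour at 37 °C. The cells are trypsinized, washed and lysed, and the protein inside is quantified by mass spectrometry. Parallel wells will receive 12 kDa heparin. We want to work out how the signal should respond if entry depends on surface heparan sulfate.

Measured uptake includes free and heparin-bound protein, so binding need not reduce it. Each chain holds roughly n = 55/14 ≈ 4 proteins, its charge magnitude divided by theirs. Sites therefore match protein at 6/4 = 1.5 µM chains, or 18 µg/mL.

Below that, crowded chains can aggregate, probably driving endocytosis that raises uptake severalfold. Spare chains instead compete, so start blocking controls threefold higher, at 54 µg/mL. It follows that enhancement should reverse at 4 °C and vanish with short, nonaggregating fragments. Low doses can also inhibit, however, so titrate across 18 µg/mL to establish the direction.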